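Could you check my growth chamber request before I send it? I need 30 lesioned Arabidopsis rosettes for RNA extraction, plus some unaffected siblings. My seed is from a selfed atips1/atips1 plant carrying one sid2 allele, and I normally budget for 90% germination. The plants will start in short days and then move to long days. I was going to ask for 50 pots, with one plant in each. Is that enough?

The standard calculation treats sid2 as recessive and expects lesions on three quarters of the family, but dominance depends on trait and background. One defective SID2 copy can suppress atips1 lesions, so your 50 pots may supply only a dozen affected rosettes.

First, induce known heterozygotes in the atips1 background and see whether they stay clean. This is worth doing because support for the effect is limited to one pairing of alleles.

Meanwhile, book space for a lesioned fraction of p = 0.25. For roughly 97.5% assurance, the number of plants N must satisfy Np − 2√(Np(1−p)) ≥ 30. That means 165 plants, or about 185 seeds at your germination rate.

Move atips1 single mutants of the same age into the same light alongside them, since older plants develop fewer lesions on transfer. If those controls respond reliably, test your family's counts against both 3:1 and 1:3.

Finally, genotype before pooling RNA. Affected rosettes should be SID2/SID2, whereas unaffected siblings should include about two heterozygotes for every double mutant.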